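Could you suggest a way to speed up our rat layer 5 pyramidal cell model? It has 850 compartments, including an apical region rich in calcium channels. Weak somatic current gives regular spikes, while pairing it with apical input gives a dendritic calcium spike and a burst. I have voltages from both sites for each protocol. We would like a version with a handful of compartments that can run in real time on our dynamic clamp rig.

Those bursts arise from two spike generators interacting across a distance. Merging branches shortens that distance and can abolish bursting, even with membrane area corrected. After collapsing the tree, insert one long, thin cylinder carrying dendritic channels between it and the soma. Tune its length at your own axial resistivity until both protocols match at both sites. If bursts vanish, try longer and shorter cylinders, since either extreme can remove them. Support for this repair comes from one Purkinje model, so let your traces decide whether it transfers.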